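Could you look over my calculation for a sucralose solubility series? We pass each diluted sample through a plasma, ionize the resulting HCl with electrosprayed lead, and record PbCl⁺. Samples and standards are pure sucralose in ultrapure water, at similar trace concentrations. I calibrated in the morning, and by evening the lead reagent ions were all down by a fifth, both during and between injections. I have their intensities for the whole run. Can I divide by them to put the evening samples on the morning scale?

Divide each blank-subtracted PbCl⁺ signal by its summed reagent ion intensity, and treat the standards identically. This raises your evening values by a factor of 1.25.

That ratio overcorrects when a matrix acid, such as phosphoric acid, turns lead reagent ions into products that probably still ionize HCl. Your vials contain only sucralose and water, so they supply no such matrix. A decline that persists between injections points to spray or transmission drift, which lowers reagent and product ions together. Finish with your usual check standard, and report the normalized concentrations.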